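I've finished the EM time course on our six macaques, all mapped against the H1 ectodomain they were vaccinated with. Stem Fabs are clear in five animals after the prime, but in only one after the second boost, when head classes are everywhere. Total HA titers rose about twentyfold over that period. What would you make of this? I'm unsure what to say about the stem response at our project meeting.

My best bet is that the stem response is still there, but has become a much smaller share of the total. EM mapping uses a fixed amount of Fab and favors abundant, tightly binding specificities. With total titers up twentyfold, stem antibodies could have held steady or even risen while dropping out of your classes.

I would consider three explanations, in this order:

1. Head responses have swamped the analysis. Heavily decorated heads dominate alignment and classification, hiding sparsely occupied stems. Try symmetry expansion and focused 3D classification with a stem mask on your existing data, using similar particle numbers at each time point.

2. Stem antibodies really have declined. An early response can wane as boosting favors the head. This deserves testing, because head Fabs generally do not block the stem directly, so an unchanged stem concentration should give similar occupancy at the same total Fab input.

3. The late complexes were prepared differently. Reducing Fab input to allow for higher titers, changing HA lots or narrowing the SEC pool could all lose stem complexes. Check your records, and remake an early and a late sample together if anything differs.

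The quickest deciding experiment is an ELISA on paired sera from all six animals against a stabilized headless H1 stem, or a chimeric HA with an unrelated head. Use a different trimerization domain and tag from the vaccine, since antibodies to those can masquerade as stem reactivity. Competition with CR9114 or FI6v3 is a reasonable fallback. Flat or rising titers support a detection problem, while falling titers indicate real waning. If they persist, deplete the late samples with head domain and remap.

At the meeting, I would say: "Stem Fabs were detected in five of six animals after priming and one of six after the second boost, when head responses dominated. EM does not measure absolute amounts, so we need stem-specific titers to tell whether that response declined or was overshadowed."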